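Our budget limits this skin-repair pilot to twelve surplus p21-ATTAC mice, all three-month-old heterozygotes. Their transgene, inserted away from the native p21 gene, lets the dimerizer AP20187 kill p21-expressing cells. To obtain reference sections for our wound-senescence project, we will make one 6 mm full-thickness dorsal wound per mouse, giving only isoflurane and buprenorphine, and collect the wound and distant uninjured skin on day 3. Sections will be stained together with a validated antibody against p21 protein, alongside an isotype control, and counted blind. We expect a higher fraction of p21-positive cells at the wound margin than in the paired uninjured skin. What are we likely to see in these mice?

The transgene is the first thing that could alter these sections, since it is built to kill the cells you want to count. Killing requires AP20187, however, and you are giving none. Neither isoflurane nor buprenorphine is a dimerizer, so the switch should stay inactive. The insertion also leaves both native p21 copies intact, so being heterozygous does not mean having half the normal p21 dose, and your antibody should see normally regulated protein.

The drugs do have other effects. Buprenorphine can modify inflammation, and isoflurane briefly changes perfusion and temperature. These could shift the size of the response, but both sites share the systemic exposure, and neither drug is expected to abolish the local stress and growth-factor signalling from a 6 mm full-thickness wound. Those signals induce p21, and day 3 falls within active inflammation and early repair.

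The staining could mislead if antibody stuck to inflamed tissue through Fc receptors, or if leukocytes contributed background signal. Your isotype control should reveal both, while the validated antibody, shared staining run and blind counting cover specificity and scoring. Uninjured skin will probably have some real signal in differentiating epidermis and hair follicles, which the paired sample measures. Some wound cells will also express p21 transiently without becoming senescent, but your prediction concerns p21 positivity, so it is unaffected.

You are therefore likely to see an essentially wild-type wound response, with a higher fraction of p21-positive cells at the margin than in distant skin, by an amount the pilot will establish. Go ahead with the twelve mice as planned.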